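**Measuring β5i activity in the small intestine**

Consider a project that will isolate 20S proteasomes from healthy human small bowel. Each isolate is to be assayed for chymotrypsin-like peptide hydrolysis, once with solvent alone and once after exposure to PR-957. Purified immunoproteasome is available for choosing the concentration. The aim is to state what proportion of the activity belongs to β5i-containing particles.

An inhibitor concentration must be validated on the least sensitive particle it is meant to block. Among purified human β5i-containing subtypes, that is the single intermediate, β1–β2–β5i, which requires more PR-957 than immunoproteasome or the double intermediate, β1i–β2–β5i.

Together, the intermediates can account for roughly a third to a half of small bowel proteasomes, so a concentration chosen on immunoproteasome is liable to overstate the standard contribution. The excess equals the single intermediate's activity share times its uninhibited fraction. If it supplied 20% of activity and half escaped, ten percentage points would be misplaced.

To select a concentration, titrate all three references, namely standard proteasome, immunoproteasome and single intermediate, with the project's peptide. Where the immunoproteasome dose leaves the intermediate active, a reasonable next attempt is 1 µM for 30 minutes at 37°C. Inhibition of standard β5 sets the upper limit. Verify that the drop in a known standard–intermediate mixture matches the share predicted from its separately assayed components.

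Assay the isolates at the lowest concentration meeting these conditions, or use a β5i activity probe if none does.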